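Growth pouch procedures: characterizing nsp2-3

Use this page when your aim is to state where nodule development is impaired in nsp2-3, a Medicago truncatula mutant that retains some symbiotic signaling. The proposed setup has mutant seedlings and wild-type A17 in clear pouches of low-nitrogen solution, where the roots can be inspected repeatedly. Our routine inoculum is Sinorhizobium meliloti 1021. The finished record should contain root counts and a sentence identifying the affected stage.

1. Prepare a second, matching set of pouches for Sinorhizobium medicae WSM419. The doubled plant number is necessary because nsp2-3 starts nodules late with 1021 but shows no visible early lag with WSM419. Either set alone would give you a stage that reflected your choice of inoculum.

2. Inoculate both genotypes at five days old, using one strain per pouch at an OD600 (optical density) of 0.1. Matching age and dose keeps those factors out of the comparison.

3. Inspect roots microscopically four and ten days later, recording stage and numbers of primordia (nodule precursors) and nodules. These dates reveal the lag. With 1021, the mutant lacks visible primordia on day 4 and has only primordia on day 10, when A17 bears young nodules.

4. Judge each mutant group against A17 given the same bacterium. Do not take agreement between the two A17 groups as evidence that the strains are interchangeable, since A17 reaches the same stages with both on days 4, 10 and 18.

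5. Keep the pouches until at least day 18. By then the mutant makes undeveloped nodules with 1021, which shows that formation is delayed rather than blocked. With WSM419 its nodules are short and mostly white, whereas nitrogen-fixing nodules are pink. The infection threads that carry WSM419 into its roots are also often abnormal, so a punctual start does not mean a healthy symbiosis.

6. Attribute a defect to the mutation only with complementation, cosegregation or a second allele, because the line could carry other genetic changes.

7. Write the conclusion with the bacteria named, so that readers know where it applies. If the gap between genotypes is alike in both sets, report it for those two strains. If it differs, enter both results and mark the phenotype as strain-dependent.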